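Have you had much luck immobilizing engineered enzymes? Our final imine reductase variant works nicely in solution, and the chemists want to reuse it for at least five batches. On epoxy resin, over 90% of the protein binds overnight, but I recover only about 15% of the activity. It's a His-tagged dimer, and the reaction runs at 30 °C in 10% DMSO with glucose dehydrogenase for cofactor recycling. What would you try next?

I have no bench experience of my own, but I'd try binding it through the His tag next. Good binding with poor activity suggests that the epoxy resin is distorting or misorienting the dimer, whose active sites lie between the subunits.

Use EziG, or Ni-NTA agarose for a cheap first test. Load about 10, 25 and 50 mg protein per gram of carrier for one to two hours in the cold, at pH 7.5 to 8. Co-immobilize tagged glucose dehydrogenase or add it fresh, and supply new cofactor every batch.

That loading series also tests for diffusion limits. If specific activity rises at lower loading, or after crushing your epoxy beads, use smaller particles or wider pores. Hold some free enzyme overnight in coupling buffer too, since those conditions alone may be responsible. Assay by product formation with good mixing and excess dehydrogenase.

Then run five small batches in your real mixture, comparing early rates because final conversion can hide decay. Control the pH, as gluconic acid buildup weakens His-tag binding. If a bead-free sample keeps making product with dehydrogenase present, enzyme is leaching, which concentrated amines can promote.

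In that case, try glutaraldehyde-activated amino resin with a short coupling. If no carrier works, recover both soluble enzymes between batches using a 10 kDa regenerated cellulose membrane.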